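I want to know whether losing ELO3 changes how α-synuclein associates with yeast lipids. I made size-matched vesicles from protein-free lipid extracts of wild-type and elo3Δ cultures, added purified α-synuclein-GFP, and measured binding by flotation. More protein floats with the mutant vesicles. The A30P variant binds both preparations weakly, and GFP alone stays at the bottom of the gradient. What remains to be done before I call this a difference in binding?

Your controls suit that claim, and you can finish this as an ordinary binding experiment.

They would fall short if you were overexpressing the protein in living elo3Δ yeast. Those cells handle membrane-targeted proteins poorly in general, so even inert GFP with a plasma membrane anchor collects in spots and can slow growth. Free GFP and A30P can miss that defect, which makes an anchored control necessary there. You added purified protein directly to vesicles, so there is no cellular delivery system to go wrong.

Hold the protein concentration constant and titrate both vesicle preparations over the same range of measured phospholipid concentrations. At each point, calculate the bound fraction as floated protein divided by total recovered protein. Include a gradient without vesicles for background, keep A30P and GFP alongside, and repeat with independent extracts.

If the curves consistently separate, conclude that the fusion binds vesicles made from elo3Δ lipids better under these conditions. Whether that affects localization or toxicity inside cells is a separate question.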